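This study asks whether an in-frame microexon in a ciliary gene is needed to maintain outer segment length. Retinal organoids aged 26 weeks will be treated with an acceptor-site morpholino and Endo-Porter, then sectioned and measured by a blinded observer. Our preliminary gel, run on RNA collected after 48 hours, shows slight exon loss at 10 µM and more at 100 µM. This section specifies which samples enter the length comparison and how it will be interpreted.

We will make the primary length comparison at week four, after four weekly doses of 10 µM. Skipping in mature retinal tissue can grow slowly from a barely visible start to more than half of transcripts on this schedule, and structural change may need the whole month. Earlier measurements could make a necessary exon seem dispensable. We will exclude 100 µM because toxicity starts rising near 25 µM and could itself damage outer segments.

Since this trajectory is not established across exons or cell lines, sister organoids will be collected weekly. We will express the skipped band as a percentage of both bands combined, confirm by quantitative PCR, and track lactate dehydrogenase release. Control oligo samples will match in age, dosing and medium changes.

Unchanged length with poor skipping will count as inconclusive, and treatment will be prolonged at the same concentration. Shortening will be attributed to the microexon only after measuring total mRNA and protein and comparing with an all-isoform knockdown, because reduced protein alone might explain it.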